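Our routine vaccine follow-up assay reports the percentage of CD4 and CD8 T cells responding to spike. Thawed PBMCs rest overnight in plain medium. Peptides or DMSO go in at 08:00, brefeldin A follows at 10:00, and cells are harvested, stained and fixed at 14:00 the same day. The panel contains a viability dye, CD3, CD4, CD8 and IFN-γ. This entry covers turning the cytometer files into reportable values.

Most people would gate CD3, then CD4 or CD8, then IFN-γ, and subtract DMSO. That is correct here. It overcounts in cultures lasting around 24 hours, when IFN-γ from specific cells has had time to activate MAIT, γδ and NK cells, and those lineages must then be excluded. Our cells see peptide for only six hours, so this secondary response should be negligible. The overnight rest contains no peptide and does not count.

1. Gate live, single lymphocytes, because dead cells and doublets give false positives.
2. Select CD3+ cells and divide them into CD4 and CD8, since each subset is reported separately. The existing panel is sufficient.
3. Apply one IFN-γ boundary to a donor's peptide and DMSO wells, so that the values are comparable.
4. Express positive events as a percentage of their parent subset, which allows for differing cell yields.
5. Subtract the DMSO percentage to remove spontaneous production, and report the difference with event counts so that readers can judge its precision.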